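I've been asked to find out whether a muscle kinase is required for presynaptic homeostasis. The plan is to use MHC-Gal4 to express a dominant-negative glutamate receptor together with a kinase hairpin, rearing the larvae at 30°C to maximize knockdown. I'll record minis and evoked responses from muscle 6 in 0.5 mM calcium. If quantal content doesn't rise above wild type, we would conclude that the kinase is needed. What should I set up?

Temperature comes first. Compensation for the dominant negative, relative to wild type, is already lost at 30°C, so I'd get a failure even with an irrelevant hairpin. At 29°C it's partial, costing about a third of the EPSP, and at 25°C it's complete. Heat plus impairment might overwhelm the synapse, or expression might simply be stronger. Either way, I'll use 25°C if knockdown suffices, and verify that, since cooling weakens Gal4.

Wild type isn't my baseline either. At 25°C, driver-only larvae have minis about a quarter smaller and quantal content about a third higher. I'll rear together wild type, transgene-only controls, and heterozygous driver larvae with either hairpin, kinase or neutral, each with and without the dominant negative.

I'll read mean EPSP divided by mean mEPSP beside both amplitudes, without requiring a difference from wild type too. The kinase hairpin without the receptor construct will help reveal reduced baseline release. I'll blame the kinase only if the defect holds against the driver controls while the dominant negative with the neutral hairpin compensates at that temperature.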